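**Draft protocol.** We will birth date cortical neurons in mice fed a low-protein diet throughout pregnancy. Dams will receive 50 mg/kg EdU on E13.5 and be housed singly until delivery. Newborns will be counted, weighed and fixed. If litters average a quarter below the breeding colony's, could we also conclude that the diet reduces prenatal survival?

**Comments.** These pregnancies differ from the colony's in a second way: they carry a label for days. A measuring aid can do cumulative harm that gets credited to the treatment under study. Neuroscientists risk this when silencing inhibitory neurons with light, since overdoing it can leave cortex lastingly abnormal, probably distorting later comparisons.

Here, any embryos lost to EdU would be charged to the diet, exaggerating its effect. The conclusion would not follow.

In rats, one injection above about 25 mg/kg can reduce births, probably by damaging dividing cells, whereas 10 to 25 mg/kg labels clearly with little loss. For mice this is a suspicion to test before enlarging the order.

1. Pilot vehicle and 10, 25 and 50 mg/kg in normally fed dams.
2. Count live births, scoring lost litters as zero.
3. Choose the lowest dose that labels clearly and preserves litter size.
4. Give that dose to both diet groups, and compare them directly.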